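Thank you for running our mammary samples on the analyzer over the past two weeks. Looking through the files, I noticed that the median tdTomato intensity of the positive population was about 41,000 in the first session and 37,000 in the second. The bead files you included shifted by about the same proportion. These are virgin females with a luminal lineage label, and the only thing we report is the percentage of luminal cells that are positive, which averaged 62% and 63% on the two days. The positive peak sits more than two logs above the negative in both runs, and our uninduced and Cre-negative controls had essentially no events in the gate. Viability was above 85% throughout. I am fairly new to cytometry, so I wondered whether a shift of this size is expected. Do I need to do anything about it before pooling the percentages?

Yes, a shift of about 10% between sessions is ordinary, and you can pool the percentages without any correction. The beads moved by the same proportion, which points to a small change in instrument sensitivity rather than in your cells. With the positive peak more than two logs above the negative, that change moves essentially no cells across the gate. Your clean controls and the agreement between 62% and 63% support that.

Use the same gating strategy for both days and treat each mouse as one replicate. Normalizing to the beads would only matter if you later wanted to compare fluorescence intensities between sessions, so keep those files with the data.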